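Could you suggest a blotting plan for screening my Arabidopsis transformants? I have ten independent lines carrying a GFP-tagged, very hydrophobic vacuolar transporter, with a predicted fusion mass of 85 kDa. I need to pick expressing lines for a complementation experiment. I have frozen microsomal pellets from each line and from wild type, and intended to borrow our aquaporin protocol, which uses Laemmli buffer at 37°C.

Add a room-temperature treatment to the very first screen. Some very hydrophobic proteins can lose their signal even at 37°C, and good aquaporin blots do not predict how yours will behave. You could otherwise throw away expressing plants.

Resuspend each pellet, treating with DNase I before SDS if DNA has carried over. Mix with one volume of room-temperature 2× Laemmli buffer to reach 2% SDS and 5% β-mercaptoethanol. Divide the mixture immediately, and give one tube about 45 minutes on the bench and the other the same time at 37°C. Where there is enough for just one tube, use the bench.

Run matched amounts together, including wild type treated both ways, and collect a long exposure. Adopt whichever temperature gives the clearest specific band. Support for the cooler treatment is limited, and it will not necessarily win. A specific band near 65–70 kDa could still be intact, as membrane proteins often run fast.

Only if the unwarmed lanes are also empty should you turn to imaging, different extraction or transfer conditions, and transgene and transcript checks.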